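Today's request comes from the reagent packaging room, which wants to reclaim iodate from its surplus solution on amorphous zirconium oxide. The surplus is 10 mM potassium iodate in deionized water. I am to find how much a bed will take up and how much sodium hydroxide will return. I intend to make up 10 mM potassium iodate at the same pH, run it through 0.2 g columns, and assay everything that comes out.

Does my test solution represent the job? It would not if the column were headed for dilute iodate mixed with sulfate. Concentrated pure iodate exaggerates capacity for those feeds and can make recovery look worse than it is. Here, though, the surplus has the same concentration as my solution and contains no competitors. I am already testing the service feed, and adding sulfate would only make the test less realistic.

I will load until the effluent reaches 10 mM and stays there, then rinse with about 15 mL of deionized water. Deducting effluent and rinse iodate from the input gives the bound amount. I will strip with 0.1 M NaOH until the fractions are essentially blank, and express their total as a share of that amount.

I should expect something like a tenth to a fifth to stay on the oxide, which I can confirm by an iodine assay of the solid. Whatever holds it there, the packaging room will face that loss too. I will run the test as planned and quote its capacity and recovery, with the residue counted as a real loss.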